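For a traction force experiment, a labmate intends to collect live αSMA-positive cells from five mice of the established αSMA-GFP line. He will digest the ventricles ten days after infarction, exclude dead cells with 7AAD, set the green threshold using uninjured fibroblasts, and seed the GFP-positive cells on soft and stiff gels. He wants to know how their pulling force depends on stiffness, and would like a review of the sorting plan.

He should run the sort as written. The GFP-positive gate will give him the live αSMA-positive cells that the experiment calls for.

The trouble with this reporter arises early after infarction. At day 4, most green cells contain αSMA, but about four in five cells containing αSMA are not green. A sort at that stage collects a minority of the target cells and leaves the majority in a fraction that is easily mistaken for αSMA-negative.

His harvest is on day 10, when GFP and the protein agree closely in both directions in these hearts. Most of the cells he collects will contain αSMA, and most cells containing αSMA will fall inside his gate. That is true whether the early gap comes from slow GFP appearance or from vascular cells that the reporter misses.

The remaining steps suit the job, with 7AAD removing dead cells and uninjured fibroblasts defining background fluorescence. He can digest the five hearts on day 10, collect the green cells, and seed both sets of gels.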